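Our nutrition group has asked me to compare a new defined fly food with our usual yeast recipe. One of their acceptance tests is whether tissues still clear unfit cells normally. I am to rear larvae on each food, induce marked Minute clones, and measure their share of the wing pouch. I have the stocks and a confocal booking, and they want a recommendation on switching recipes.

I must sex these larvae before dissecting. Minute clones take up much less pouch in males, so scooping more males from one food would make that recipe seem better at clearing them. I'll use females throughout, heat-shock both diets together, and compare loser area divided by pouch area.

Food could also alter growth, so I'll separately score the apoptotic fraction of losers within 8 µm of winners in full-depth stacks. That readout doesn't detectably differ between sexes. If coverage drops while border death holds steady, I'll suspect growth before crediting better clearance.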